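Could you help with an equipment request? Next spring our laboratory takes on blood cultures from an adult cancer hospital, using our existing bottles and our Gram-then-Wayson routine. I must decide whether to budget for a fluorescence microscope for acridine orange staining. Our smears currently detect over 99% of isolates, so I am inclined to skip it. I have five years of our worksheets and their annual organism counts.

Base the decision on which organisms you will miss next year. Your 99% mainly reflects common, easily seen bacteria, and it can conceal a much higher miss rate for yeasts.

1. Sort your patient isolates by group, giving Candida albicans its own category. From the first recorded readings, count those visible on Gram (G), visible only after Wayson (W), and invisible on both (M).
2. Calculate W/(W+M) for each group to see what Wayson recovers. Expect it to help far more with Gram-negative rods than with yeasts.
3. Multiply each group's M/(G+W+M) by its expected annual count from both hospitals. This is the decisive step, because a modest increase in a frequently missed group can outweigh a large increase in staphylococci.
4. Add the products for the yearly number missed, then divide each by that total for the mix.

Yeasts may well account for around half, although this may vary between centres. If they dominate and the yearly number justifies the expense, request an acridine orange evaluation. Include a repeat Gram smear, since simply looking again may provide some of the benefit.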